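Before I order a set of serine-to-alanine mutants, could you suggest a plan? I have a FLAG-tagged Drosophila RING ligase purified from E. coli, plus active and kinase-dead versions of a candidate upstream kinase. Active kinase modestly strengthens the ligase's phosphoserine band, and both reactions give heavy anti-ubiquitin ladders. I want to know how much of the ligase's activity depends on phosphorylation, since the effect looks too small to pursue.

Hold the order until you have a dephosphorylated baseline. The band in your kinase-dead reaction may be phosphate added by E. coli, and it could be enough to activate the ligase. In that case, you have measured only the increment above what the host supplied. Support for this possibility is limited and qualitative, so test your own batch with four samples.

1. Reserve some ligase as purified.
2. Prepare a mock that undergoes all handling without phosphatase.
3. Treat ligase with lambda phosphatase in its buffer plus 1 mM MnCl₂ at 30°C for two hours, raising the dose until the band stops fading. Repurify without heat or EDTA.
4. Rephosphorylate part of the third sample for an hour at 30°C in kinase buffer containing 0.2 mM ATP, alongside a kinase-dead reaction.

Normalize phosphoserine to FLAG and compare ladders from equal ligase amounts, checking that ubiquitinated kinase is not contributing. A fall in both measures followed by rescue justifies mapping sites and making mutants. A fall without rescue could be handling damage. Unchanged activity after verified stripping means this assay does not require phosphorylation.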